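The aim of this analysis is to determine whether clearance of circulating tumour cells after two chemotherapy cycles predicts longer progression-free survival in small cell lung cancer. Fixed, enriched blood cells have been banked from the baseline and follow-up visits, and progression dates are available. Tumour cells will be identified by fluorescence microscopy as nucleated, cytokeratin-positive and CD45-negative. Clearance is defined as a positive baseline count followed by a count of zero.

A hasty count would label patients as cleared while dim cells still circulate. Where cytokeratin is sparse, pooled direct conjugates can overlook roughly nine-tenths of cells despite broad isoform coverage. We will therefore amplify the signal using unlabelled mouse IgG1 cytokeratin primaries followed by Alexa Fluor 488 anti-mouse IgG1. CD45 will be stained with IgG2a clone 5B1, which that secondary does not bind. Because performance in patients is uncertain, we will measure recovery of a weakly expressing line before comparing survival, and interpret zero as "none detected".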